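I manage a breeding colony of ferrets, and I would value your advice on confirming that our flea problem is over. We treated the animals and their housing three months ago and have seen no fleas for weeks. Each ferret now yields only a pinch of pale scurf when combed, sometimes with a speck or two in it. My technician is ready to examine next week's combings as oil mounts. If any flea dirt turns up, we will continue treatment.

What stands out is "a speck or two", because microscopy readily overlooks such traces, whereas wetting spreads their blood into visible stains. Divide each dry, scab-free combing. Sprinkle half on white blotting paper, add three drops of water, allow ten minutes' drying, then tap off the debris and look for reddish halos. Search the remainder in oil at ×40 for dark red particles. Continue treatment if either is positive, checking for scratches when only paper is. This advice rests on limited experience with dogs, so record both results for your ferrets.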